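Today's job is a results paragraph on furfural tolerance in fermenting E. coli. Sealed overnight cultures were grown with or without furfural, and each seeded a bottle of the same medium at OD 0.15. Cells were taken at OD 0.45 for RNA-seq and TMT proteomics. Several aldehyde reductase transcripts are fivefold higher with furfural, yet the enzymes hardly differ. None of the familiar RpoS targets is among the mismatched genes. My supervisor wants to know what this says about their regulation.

Before I write anything about translation, I need the inherited biomass fraction: f = 0.15/0.45, or one third, after about 1.6 doublings.

What was in that third? The untreated overnight may have accumulated acetaldehyde and made these very reductases, while the treated one cleared its furfural and relaxed. My control could have started with more enzyme. Matching the media does not prevent this, and the genes need not be RpoS targets.

For a stable protein, I expect a ratio of [fT + (1 − f)r]/[fC + (1 − f)]. Here r is the mRNA ratio, assumed constant, and T and C are the treated and control inoculum levels relative to steadily growing controls. Guessing T = 2 and C = 9 gives about 1.1 with entirely normal translation.

That is only a possibility, so I will request measurements of each overnight separately and check whether the controls have abundant enzyme despite little message. I also want a repeat from precultures kept exponential, where protein ratios should approach RNA ratios.

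For now I will write: "Transcripts were induced without a detectable protein difference after 1.6 doublings, plausibly because of inoculum carryover."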